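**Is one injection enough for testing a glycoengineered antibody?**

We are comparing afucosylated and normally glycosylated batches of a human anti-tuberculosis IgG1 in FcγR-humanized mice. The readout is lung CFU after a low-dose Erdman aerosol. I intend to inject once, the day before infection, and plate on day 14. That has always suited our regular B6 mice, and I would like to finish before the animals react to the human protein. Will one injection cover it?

**Best answer**

I would give two and move the plating to about day 21. The date is the bigger issue. Despite their B6 background, humanized mice can have lower lung CFU at two weeks with no treatment at all, and they catch up by around week four. Nobody knows why. With your controls sitting low, you may have too little range to see protection, let alone separate two glycoforms.

Reaction to the human protein is a weak reason to stop early. Expect anti-human titers to rise at around four to five weeks, after you have finished. Save baseline and terminal sera to verify that for your batches.

Try 50 μg intraperitoneally the day before infection and again ten days after it, so exposure lasts through the extra week. For 80% power, you need about 16 × (SD/difference)² animals per arm, in log10 CFU, using the humanized line's SD.

This timing comes from just one laboratory. If you can spare mice, compare untreated animals of both lines at two, three and four weeks to see how large your colony's gap is.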